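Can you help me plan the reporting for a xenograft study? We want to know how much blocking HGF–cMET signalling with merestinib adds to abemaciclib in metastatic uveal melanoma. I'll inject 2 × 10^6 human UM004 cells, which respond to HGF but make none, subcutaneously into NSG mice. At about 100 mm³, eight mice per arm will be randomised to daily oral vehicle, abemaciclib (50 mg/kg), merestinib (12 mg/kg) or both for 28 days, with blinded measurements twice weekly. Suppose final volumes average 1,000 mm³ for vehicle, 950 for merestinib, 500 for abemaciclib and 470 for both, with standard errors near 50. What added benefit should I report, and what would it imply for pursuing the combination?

On the numbers alone, adding merestinib to abemaciclib lowers final volume by 30 mm³, or 6%. The standard error of that difference is about 70 mm³, giving a rough 95% confidence interval from 120 mm³ worse to 180 mm³ better. Merestinib alone gives a similarly uncertain 5% reduction.

Interpreting this depends on whether there was any HGF–cMET signalling to block. UM004 cells make no HGF, so the ligand must come from the host. Ordinary NSG mice supply mouse HGF, which activates human cMET poorly. The graft therefore has the receptor but little effective ligand, and a subcutaneous site also lacks the HGF-rich liver environment in which uveal melanoma metastases usually grow.

This mismatch is large enough to determine the result. The reason for combining the drugs is that HGF can protect tumour cells from CDK4/6 inhibition. If that protection is never engaged, abemaciclib will work unopposed and merestinib will have little to reverse. Ligand-independent cMET activity or merestinib's other kinase targets could contribute something, but neither would test the intended mechanism. The proposed volumes are just what would be expected even if the combination were valuable in patients.

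The report should state that no added benefit was detected in standard NSG mice (30 mm³, with the interval above), in a model lacking effective HGF stimulation. It should not present 6% as the benefit of blocking HGF–cMET, and the result would not justify abandoning the combination. The better plan is to run the four arms in human HGF knock-in NSG mice, first confirming that tumour phospho-cMET is elevated relative to standard hosts and is suppressed by merestinib at 12 mg/kg. If the hypothesis is right, abemaciclib alone should be less effective in those mice and merestinib should restore the response. That comparison should decide whether to pursue the combination.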